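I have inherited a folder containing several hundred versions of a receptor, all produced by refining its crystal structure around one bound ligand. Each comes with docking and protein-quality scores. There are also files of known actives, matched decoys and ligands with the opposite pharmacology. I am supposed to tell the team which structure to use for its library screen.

My first instinct is to sort by ligand RMSD. But that ligand gets deleted before screening, and only the cavity remains. A flipped pose could leave an excellent cavity, while a near-native one could screen worse than the crystal. I need a varied set to test.

I'll keep about 25 complexes using the two scores, normalized and equally weighted, with no pose filter. Each gets an interaction fingerprint marking contact types at each pocket residue. I'll cluster hierarchically on Jaccard distance, 1 − (shared interactions / interactions in either), cutting near 0.6. Every cluster sends its best scorer forward, even a singleton missing the canonical contact.

Then I'll dock all three ligand sets into those models and the crystal, keeping the best of three runs. I'll compare early recovery of actives against each of the other sets, and check whether one chemical family explains any gain.

Support for this comes only from limited retrospective GPCR work, so I'll reserve some actives to check my choice. The crystal stays if nothing beats it.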